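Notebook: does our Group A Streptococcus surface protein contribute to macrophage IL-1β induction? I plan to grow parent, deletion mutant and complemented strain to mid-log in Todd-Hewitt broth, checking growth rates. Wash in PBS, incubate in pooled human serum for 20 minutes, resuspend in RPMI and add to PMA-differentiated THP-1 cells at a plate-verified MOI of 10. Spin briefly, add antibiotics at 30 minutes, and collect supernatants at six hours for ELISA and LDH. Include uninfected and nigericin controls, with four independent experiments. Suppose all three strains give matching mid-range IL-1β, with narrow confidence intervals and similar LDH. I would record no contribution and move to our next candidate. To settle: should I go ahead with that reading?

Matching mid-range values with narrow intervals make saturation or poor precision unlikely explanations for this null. A plated MOI shows that I add equal numbers, but do the macrophages ingest equal numbers? Streptococcal surface proteins often hinder opsonization and phagocytosis, so after serum more mutant could enter. If internal bacteria drive IL-1β release, twice the load at half the activity would look like no effect. Complementation would reverse both changes and match too, and LDH does not measure load. This is only a risk, since extracellular bacteria can also trigger release.

I would withhold that reading and measure uptake alongside IL-1β for all three strains, with and without serum, plating washed macrophage lysates after 30 minutes of uptake and an hour of antibiotics. If loads differ, I would adjust inocula to match them and look for a mutant deficit. Only equal release at comparable intracellular loads would justify recording no detectable contribution.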